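How can two reagents give the same wrong answer? On a Western blot, which separates proteins by size, antibodies from different suppliers can pick out the same incorrect band. They probably recognise overlapping stretches of their target, and so stick to the same impostor.

Or take a drug-tolerant fungus. Two inhibitors of the enzyme calcineurin barely slow it, yet deleting the enzyme hurts it badly. Both drugs must get in, stay in and find a partner protein, and possibly both fall short. In each example, the reagents seem to share a way of failing. Now try a prediction.

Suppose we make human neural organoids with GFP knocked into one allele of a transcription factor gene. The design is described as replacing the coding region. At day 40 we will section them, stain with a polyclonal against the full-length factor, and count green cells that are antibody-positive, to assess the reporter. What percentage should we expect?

Ask whether these two signals could have one origin. If they do, they will match regardless of the biology. Our counterpart to the impostor band would be GFP with a scrap of the factor still attached. An antibody raised against the whole factor might bind that scrap. We would then get nearly 100%, and pass even a reporter that lit up the wrong cells. A faithful reporter could score just as well, so the number cannot distinguish them.

For these organoids that is only a suspicion, but a supposed replacement can retain native sequence in frame. Look for normally nuclear staining that follows GFP into the cytoplasm, using unedited organoids for comparison. Sequence across the insertion junction and translate it. If there is a fusion, express it in cells lacking the factor and stain them. If they stain, discard the overlap and recount with an antibody against a region outside the fusion.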